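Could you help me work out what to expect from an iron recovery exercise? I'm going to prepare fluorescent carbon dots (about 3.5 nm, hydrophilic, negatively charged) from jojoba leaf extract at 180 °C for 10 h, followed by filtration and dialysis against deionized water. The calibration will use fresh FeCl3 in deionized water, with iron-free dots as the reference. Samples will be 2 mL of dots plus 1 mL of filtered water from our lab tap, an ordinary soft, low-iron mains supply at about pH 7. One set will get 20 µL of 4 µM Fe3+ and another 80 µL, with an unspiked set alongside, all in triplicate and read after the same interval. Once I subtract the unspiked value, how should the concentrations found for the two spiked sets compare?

The 80 µL set should give about four times the concentration found for the 20 µL set. You are adding 80 and 320 pmol of iron, which gives about 26 nM in 3.02 mL and 104 nM in 3.08 mL, a ratio of 3.9. Expressed per original millilitre of tap water, the additions are 80 and 320 nM.

Could dissolved salts screen the dots' charge and distort this? Soft water diluted threefold has an ionic strength of roughly a millimolar or less, which is very unlikely to aggregate small, hydrophilic, charged dots. All three sets also contain the same amount of tap water, so subtracting the unspiked value removes any common brightness shift along with the background iron. A modest change in calibration slope would scale both results equally and preserve their ratio.

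Correct the intensities for the small added volumes, or top everything up to 3.08 mL. Within the linear range, expect roughly fourfold, with more relative scatter in the smaller spike.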